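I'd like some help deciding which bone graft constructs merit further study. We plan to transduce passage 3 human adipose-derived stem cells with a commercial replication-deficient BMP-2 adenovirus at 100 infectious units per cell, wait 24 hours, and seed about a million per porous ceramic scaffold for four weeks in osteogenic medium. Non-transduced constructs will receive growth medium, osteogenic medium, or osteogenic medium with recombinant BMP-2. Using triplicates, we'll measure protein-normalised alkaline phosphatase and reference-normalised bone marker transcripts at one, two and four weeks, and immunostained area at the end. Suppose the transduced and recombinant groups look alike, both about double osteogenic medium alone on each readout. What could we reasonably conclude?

If these constructs were advanced and later disappointed, one step to revisit would be transduction, because no group separates adenoviral exposure from BMP-2 expression. A dose of 100 infectious units per cell could slow proliferation. However, it is within the usual range for adipose-derived cells, which take up adenovirus relatively inefficiently, and normalising to protein and reference transcripts largely removes differences in cell number. To create the result, the vector would have to double both normalised readouts and the stained area, which cell loss would tend to reduce. The matching response to recombinant protein, without any virus, makes BMP-2 the much simpler explanation. An empty vector would formalise that attribution but is unlikely to change the selection.

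The other possible misstep is equating markers with bone formation. Alkaline phosphatase, transcripts and immunostaining can all rise without producing a mechanically useful, vascularised graft. That gap matters for claims about healing, but agreement among these readouts is a reasonable basis for an initial screen.

The reasonable conclusion is that both forms of BMP-2 delivery enhance osteogenic marker expression about twofold over osteogenic medium alone on this scaffold, with a single transduction performing similarly to the recombinant regimen tested over four weeks. This establishes neither superiority of gene delivery nor strict equivalence. Both constructs merit further study, with the recombinant group as the benchmark and bone formation in vivo as the decisive test. Any intervening mineral assay should include cell-free scaffolds, since the ceramic may itself supply a calcium signal.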